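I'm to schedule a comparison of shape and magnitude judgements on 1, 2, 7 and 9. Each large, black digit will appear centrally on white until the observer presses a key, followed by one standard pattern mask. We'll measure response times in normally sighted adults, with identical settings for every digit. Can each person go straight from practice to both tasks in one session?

Two ways of sorting one small set, with a shared mask, make me wonder whether something besides the intended judgement could improve one score. When a mask wipes out certain items more often, and they belong to one category, failing to see anything becomes evidence for that category. That probably flatters one task, and it would call for matching each item's detection beforehand.

But there must be trials on which the digit goes unseen. Here it stays in plain view until the answer is given, and the mask comes afterwards. Nobody is ever choosing a response from an apparently empty screen, so that clue doesn't exist.

I'll book one session each and keep the common settings. After brief practice, observers will do alternating task blocks in counterbalanced order, and I'll compare correct response times within each person.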